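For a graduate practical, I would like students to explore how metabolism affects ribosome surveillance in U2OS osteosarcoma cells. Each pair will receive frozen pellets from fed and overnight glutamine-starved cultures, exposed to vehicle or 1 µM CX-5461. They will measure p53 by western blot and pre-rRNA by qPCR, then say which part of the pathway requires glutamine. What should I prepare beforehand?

Before freezing class material, find a concentration that actually lowers pre-rRNA in your starved U2OS cells. With only 1 µM, students may see no change in either assay and blame a shortage of ribosomal proteins. Yet uL5 and uL18 synthesis carries on without glutamine, and roughly 10 µM can make both assays respond. That figure rests on colorectal lines, so rehearse it in yours.

After 16 hours in 4 mM or zero glutamine, expose cultures to vehicle, 1, 2.5, 5 and 10 µM for eight hours. Amplify the 5′ external transcribed spacer, blot p53, and set each medium's vehicle to one. Add pellets from the lowest dose that shifts both measurements in starved cells to the class set, along with an MDM2 inhibitor control.

Have students read the qPCR first. Unchanged precursor with unchanged p53 calls the dose into question. Reduced precursor with unchanged p53 points further along the pathway.

Finally, explain that the drug also affects topoisomerase II. Attributing restored p53 to ribosome surveillance takes γH2AX measurement, uL5/uL18 knockdown and a second, independently titrated inhibitor.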